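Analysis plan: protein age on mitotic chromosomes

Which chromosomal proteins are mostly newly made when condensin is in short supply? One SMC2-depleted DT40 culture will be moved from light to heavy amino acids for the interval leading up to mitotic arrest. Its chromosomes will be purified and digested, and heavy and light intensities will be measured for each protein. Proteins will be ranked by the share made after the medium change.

A hasty reading would treat a shared departure of the histones from 1:1 as a recovery artifact, and correcting it would erase real information about synthesis. That artifact arises when SMC2-depleted and control cultures are combined by cell count before chromosome isolation. The depleted side then seems to lose almost half its histones, and the remedy is separate isolation, mixing by DNA, and a check of histone balance before H4 normalization.

This study has only one culture, so heavy and light proteins occupy the same chromosomes. Any chromosome that goes unrecovered takes both labels with it. There are no separate populations to match, and old and new histones need not be equally abundant.

For each protein, we will calculate the heavy fraction as heavy intensity divided by the sum of heavy and light intensities, and check agreement among its peptides. Software normalization that centers ratios on one will be disabled, as is usual for pulse labeling. We will perform a single shared isolation and rank proteins directly by their heavy fractions.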